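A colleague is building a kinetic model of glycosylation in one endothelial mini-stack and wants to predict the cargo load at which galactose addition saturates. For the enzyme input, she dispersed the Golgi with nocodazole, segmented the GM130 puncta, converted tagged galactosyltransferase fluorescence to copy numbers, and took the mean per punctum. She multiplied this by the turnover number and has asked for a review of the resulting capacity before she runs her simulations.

The capacity could be about 1.5-fold too high, because roughly half of such puncta may be two joined mini-stacks. Her model would then saturate at too high a cargo load. She should measure each punctum's deconvolved length L, assign it n = max(1, round(L/0.6 μm)) stacks, and replace her enzyme input with total molecules divided by total n in each cell. Evidence for pairing varies between laboratories, so before simulating she should check that her long puncta carry twice the signal and resolve into pairs by super-resolution.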